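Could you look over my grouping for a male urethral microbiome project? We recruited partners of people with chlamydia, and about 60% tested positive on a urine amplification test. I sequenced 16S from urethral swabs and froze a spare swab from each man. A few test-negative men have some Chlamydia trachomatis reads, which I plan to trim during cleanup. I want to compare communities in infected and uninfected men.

A diagnostic detects only what reaches its tube, so urine can miss organisms that a swab collects. At 60% prevalence and 95% clinical sensitivity, about 7% of your negatives would be infected. Those reads may well identify them, so hold off trimming.

Extract the spare swabs separately and run replicate C. trachomatis qPCR. Evidence for this approach is thin and comes from women, so include blanks and men negative by both methods. If those stay clean, reclassify confirmed men as infected, saving their original labels for a sensitivity analysis.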